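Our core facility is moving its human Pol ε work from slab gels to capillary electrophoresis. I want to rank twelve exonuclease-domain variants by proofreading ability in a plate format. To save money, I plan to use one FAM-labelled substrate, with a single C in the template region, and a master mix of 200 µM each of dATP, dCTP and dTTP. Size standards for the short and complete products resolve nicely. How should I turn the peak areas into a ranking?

Each short-product peak comes from polymerases stopping where the required nucleotide is missing, while the complete-product peak comes from wrong insertions that survive and are extended. Proofreading normally shrinks the second peak. At template C under your conditions, however, wild-type Pol ε inserts mostly A and continues about as often as exonuclease-dead enzyme. Sharper detection cannot fix that. A strong mutator such as P286R might stand out, but simple proofreading loss would look normal.

If you can afford only one substrate, give it a unique A, G or T and drop the complementary dNTP from the mix. Keep the others at 200 µM, load equal polymerase activities and use DNA in several-hundredfold excess. Quench wells after one, two, three and four minutes at 37 °C. Divide the complete peak area by the sum of complete and stalled areas, multiply by 100, and average if the percentage stays level. Higher values suggest poorer fidelity.

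Experience elsewhere is mixed, so establish that wild-type and exonuclease-dead wells differ on your substrate before committing the whole panel.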